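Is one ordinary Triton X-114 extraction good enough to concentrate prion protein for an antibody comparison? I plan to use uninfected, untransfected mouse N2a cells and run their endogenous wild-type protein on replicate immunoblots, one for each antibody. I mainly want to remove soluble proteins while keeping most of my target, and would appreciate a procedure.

The usual approach is to separate a native lysate and keep the detergent phase, and its weakness is that any target remaining in the aqueous phase gets thrown away. That matters for some aggregation-prone prion protein mutants expressed in N2a cells, which leave a substantial minority there despite carrying GPI anchors. For those, you would denature with 3 M guanidine hydrochloride, dilute, and remove most of the guanidine by phase separation before testing the anchor enzymatically.

Your cells make only their own wild-type protein. The vast majority of that enters the detergent phase without denaturation, so the standard extraction suits your purpose.

1. Rinse the cells with cold phosphate-buffered saline. Lyse them on ice in Tris-buffered saline containing 2% precondensed Triton X-114 and protease inhibitors, mixing occasionally for about 30 minutes.

2. Spin at 4°C to remove nuclei and debris. Keep everything cold so that the detergent stays in a single phase, and save a little supernatant as your input sample.

3. Warm the remaining supernatant at 37°C for about 10 minutes, until it is cloudy.

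4. Centrifuge for a few minutes at room temperature or warmer. A chilled rotor would let the phases merge again. You should see a small, oily layer at the bottom.

5. Transfer the upper aqueous layer to another tube. For a cleaner preparation, add cold 0.1% Triton X-114 buffer to the bottom layer, let it clear on ice, and repeat the warming and spin.

6. Precipitate the protein from the detergent layer with methanol and chloroform, because concentrated detergent distorts gel lanes. Dissolve the pellet in SDS sample buffer.

7. Blot equivalent proportions of the input and both phases as a routine handling check. Expect several bands or a broad smear, since the protein is variably glycosylated.

Go ahead with the native extraction, and divide the detergent-phase preparation equally among your antibody blots.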